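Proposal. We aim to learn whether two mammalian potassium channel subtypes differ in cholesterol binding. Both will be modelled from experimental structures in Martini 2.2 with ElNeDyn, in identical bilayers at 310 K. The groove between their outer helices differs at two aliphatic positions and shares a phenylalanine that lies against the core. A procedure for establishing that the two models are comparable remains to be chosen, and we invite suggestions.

Review. The comparison attributes any difference to sequence, yet the models constrain only their skeletons. A freely turning part can go astray in one and stay put in the other, so identical settings needn't produce errors that cancel.

The shared phenylalanine is such a part. A core-facing tyrosine in monoamine transporters can swing membraneward under this backbone network and markedly alter cholesterol binding. That is grounds for checking these channels, though it doesn't show that they are affected. An unequal flip could invent a subtype preference or conceal one, with good backbone RMSD in both.

I recommend defining comparability by the orientation of the groove's side chains. Track each bulky residue's tip-to-core distance for a few microseconds against its own mapped atomistic structure. Where persistent exposure contradicts both experimental structures and atomistic simulations, restore the orientation and hold it with an internal restraint, which still lets the channel tilt and diffuse. Apply the same criteria to equivalent residues in both subtypes, tune stiffness to orientation alone, and retain the restraints throughout production. Report the subtype difference with and without them.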